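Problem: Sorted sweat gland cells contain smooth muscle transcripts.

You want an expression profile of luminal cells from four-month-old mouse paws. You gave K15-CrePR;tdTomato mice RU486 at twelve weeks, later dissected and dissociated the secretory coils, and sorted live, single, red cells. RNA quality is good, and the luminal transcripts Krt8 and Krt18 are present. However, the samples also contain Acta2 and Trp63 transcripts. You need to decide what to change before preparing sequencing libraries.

Most people first tighten the sorting gate, then shorten the RU486 course. Excluding doublets is sensible, but a red fluorescence gate cannot remove unwanted cells that express tdTomato themselves. K15 appears to lose selectivity as the gland matures, and even two days of adult treatment labels myoepithelial cells. Waiting will not clear them, since they last for months. Approaching half of the cells with an active K15 promoter in mature glands may be basal, although their share of Cre-labeled cells can differ.

The remedy is to label a new cohort as pups and let it grow to the age you need.

1. Establish a dose that pups tolerate, and give RU486 once a day on postnatal days 5 through 9. House vehicle-treated litters separately.
2. On day 22, fix paws from some animals. Stain for K18 to identify luminal cells and p63 to identify myoepithelial cells.
3. Count confocal stacks for each mouse. The off-target fraction is the number of red myoepithelial cells divided by the total number of red coil cells.
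4. Continue only if that value is close to zero and luminal labeling is well above vehicle background. If it fails, try less drug on the same days or validate a different luminal driver.
5. Keep the remaining animals until four months without redosing. At harvest, reserve a paw from each for imaging, including age-matched vehicle mice, because drug-independent recombination can accumulate in either layer.
6. Score coil, duct and epidermis separately against the day 22 samples before sequencing. Do not interpret myoepithelial signal as a fate change unless it exceeds what baseline contamination and leak could supply.

This fix has not worked uniformly across labs, and dose or reporter sensitivity may account for part of the apparent age effect. Check it by imaging a few adult-induced tdTomato mice alongside the new cohort, expecting red cells in both layers. Other tissues and drivers need their own validation.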